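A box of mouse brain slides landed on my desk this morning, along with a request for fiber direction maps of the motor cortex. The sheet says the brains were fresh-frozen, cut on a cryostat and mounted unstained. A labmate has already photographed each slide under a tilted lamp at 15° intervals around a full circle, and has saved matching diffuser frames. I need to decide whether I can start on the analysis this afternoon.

These images arise because refractive index differences around fibers scatter light in preferred directions. Preparation can therefore matter: in paraffin-embedded tissue, dewaxing drops gray matter into noise, so I would scan such sections while still waxed. Mine came fresh-frozen from a cryostat, though. They never went through embedding or dewaxing, and frozen sections work without wax. I'll analyze the existing images as usual, dividing by the blurred, normalized diffuser frames and averaging the angles of each opposing peak pair, modulo 180°. Then I'll check that neighboring sections agree.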